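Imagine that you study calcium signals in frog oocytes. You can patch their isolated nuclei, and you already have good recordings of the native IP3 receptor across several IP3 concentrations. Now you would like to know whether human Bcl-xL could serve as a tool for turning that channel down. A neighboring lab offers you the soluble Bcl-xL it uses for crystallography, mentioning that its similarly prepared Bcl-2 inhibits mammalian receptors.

Before accepting, ask where that protein ends. Crystallographers usually remove the C-terminal membrane anchor. Purified Bcl-2 can inhibit IP3R1 without it, but Bcl-xL seems unable to, so this gift could hand you a false negative. One relative cannot vouch for another.

Your first and most important step is to make residues 1–233, with an N-terminal His6 tag to leave the anchor free. Then check the intact mass. Bacteria can clip the tail, and the product will still bind nickel and look normal on a gel. If that happens, try inclusion bodies or cell-free synthesis with nanodiscs.

Second, make the protein prove itself on a membrane. A truncation can be beautifully helical, even more heat-resistant, and still inactive at your working dose. Give dye-loaded liposomes 100 nM Bax, 20 nM cBid and 8–500 nM Bcl-xL, and divide release by that without Bcl-xL. Expect a few tens of nanomolar to halve it. Take the truncation up to 5–10 µM before declaring it wholly inactive.

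Third, pick a submaximal IP3 level from your own recordings, because strong activation can hide inhibition. A mammalian starting point is 1 µM IP3 with 200 nM free calcium and 5 mM ATP, but your frog channel may need much less IP3. Include a threshold dose too, since whether Bcl-xL also sensitizes the receptor remains disputed.

Fourth, record with 0.1, 0.3 and 1 µM full-length protein, vehicle, the truncation and purified anchorless Bcl-2. If truncated Bcl-xL is the only protein that fails, your assay requires the anchor.

Finally, test specificity with full-length K87D, which should leave opening near baseline. That mutant is less stable and weaker against Bax, so make sure it still protects liposomes.

The channel evidence is sparse, and how the anchor helps is unproven. Your own controls must establish what holds in frogs.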